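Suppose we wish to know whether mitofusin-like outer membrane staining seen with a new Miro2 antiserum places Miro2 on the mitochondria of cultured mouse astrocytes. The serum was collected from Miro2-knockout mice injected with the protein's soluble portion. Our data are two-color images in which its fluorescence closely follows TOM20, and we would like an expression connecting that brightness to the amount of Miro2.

Each recognized protein adds light, so brightness is proportional to T + rP, where T is Miro2 abundance, P is Miro1 abundance and r is relative reactivity toward Miro1. The host's own Miro1 does not guarantee r = 0, because self-tolerance is fallible. Miro2's fraction is therefore T/(T + rP). If T is tiny, Miro1 could supply virtually the whole mitochondrial image. Hence, before interpreting it, quantify both proteins in these same mouse astrocytes by blotting against purified standards, and credit Miro2 only with staining that disappears in matched Miro2-null cultures.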